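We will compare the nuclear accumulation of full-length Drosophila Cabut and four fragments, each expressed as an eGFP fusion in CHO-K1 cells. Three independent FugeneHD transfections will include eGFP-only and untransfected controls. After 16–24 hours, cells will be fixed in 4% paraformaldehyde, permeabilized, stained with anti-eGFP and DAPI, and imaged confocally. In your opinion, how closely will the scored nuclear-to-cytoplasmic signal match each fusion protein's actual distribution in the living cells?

The distribution will be read through an antibody in fixed, permeabilized cells, so the question is whether processing could move the protein or hide part of it. Some soluble protein can wash out, and antibodies can reach dense nuclear regions less easily than the cytoplasm. To change the comparison, though, these effects would have to make a nuclear construct look diffuse, or the reverse. That is unlikely with 4% paraformaldehyde, which crosslinks proteins in place before the membranes are opened and retains even free eGFP reasonably well. All constructs also share the same epitope and processing, and the eGFP-only control shows how an untargeted protein looks after that treatment.

I expect the scores to match the living distributions closely in category and in the ranking of clearly different constructs, with exact ratios being approximate. Free eGFP should appear in both compartments, often slightly brighter in the nucleus, and fusions with a working nuclear localization signal should be clearly enriched above that baseline. Confocal sections, DAPI-defined nuclei and three independent transfections make this a sound comparison.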